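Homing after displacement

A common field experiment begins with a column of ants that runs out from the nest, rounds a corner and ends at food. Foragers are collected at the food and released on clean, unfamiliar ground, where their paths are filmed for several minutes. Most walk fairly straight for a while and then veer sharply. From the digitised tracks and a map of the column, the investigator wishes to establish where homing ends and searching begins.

Cutting each track at its first sharp turn can start the search a whole segment early. That turn may be a switch to the route's next leg, even without pheromone or familiar views.

Measure each post-turn heading from the ant's own turning point. Apply a Rayleigh test, Z = nr², with n ants and mean resultant length r. Clustered headings whose mean's 95% confidence interval includes the next leg's homeward bearing support retracing. Scattered headings are consistent with search. Judge by bearing, since ants may turn only 40–80% of the way to the corner.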